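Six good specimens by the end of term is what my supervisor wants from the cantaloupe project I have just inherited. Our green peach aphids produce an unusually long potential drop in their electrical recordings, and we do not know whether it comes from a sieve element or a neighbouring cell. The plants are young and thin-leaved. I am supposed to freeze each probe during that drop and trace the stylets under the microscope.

Which way should the leaf face? If the aphid sits on top, the nitrogen will hit it and is liable to tear out the very stylets I need to trace. So it must dangle below while I pour from above, letting the cold reach it through the blade. I'll invert the leaf and tether together early, then wait for the drop with the recorder running. Retention will still be only about a third to a half. I'm booking 12 to 18 freezes as a minimum, and extras to cover my dissecting.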